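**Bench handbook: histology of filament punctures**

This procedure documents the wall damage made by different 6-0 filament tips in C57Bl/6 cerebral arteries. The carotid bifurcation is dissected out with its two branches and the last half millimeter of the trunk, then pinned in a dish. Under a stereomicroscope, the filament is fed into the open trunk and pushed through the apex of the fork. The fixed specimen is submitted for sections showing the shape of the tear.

1. Check the insertion route. Filaments advanced from the neck in C57Bl/6 mice usually appear to perforate near the sharp proximal intracranial bend, which requires sampling from the carotid canal. Here the filament enters beyond that bend and its exit is watched, so ordinary bifurcation sampling is correct.
2. Embed the fork flat, because this displays the apex and both branches together.
3. Cut serial sections through the apex, since the hole is small enough to skip.
4. Confirm intact wall on both sides of the breach, to distinguish it from a dissection edge.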